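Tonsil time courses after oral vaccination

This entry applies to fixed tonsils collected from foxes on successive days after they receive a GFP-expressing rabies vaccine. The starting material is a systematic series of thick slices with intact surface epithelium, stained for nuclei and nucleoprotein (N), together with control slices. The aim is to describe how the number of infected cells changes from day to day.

The customary rule accepts cells showing both GFP and N, but it undercounts late samples. Although the signals agree on day 1, N builds up from day 2 and some heavily stained cells lack green fluorescence.

1. Set the N threshold using unvaccinated and secondary-only controls, so that background is not scored as infection.
2. Survey tiled overviews by N, because a GFP search biases which foci get imaged.
3. Collect the three channels sequentially at a resolution that shows inclusions, to limit bleed-through and distinguish infected cells from debris.
4. Count every nucleated cell with cytoplasmic N above threshold, whatever its GFP. This step matters most, because it keeps later cells in the total.
5. Add GFP status afterward, since it suggests recent viral gene expression. Inspect GFP-only cells for autofluorescence or poor antibody penetration.
6. Divide the N-positive total by all the volume surveyed, because omitting empty regions inflates density.
7. Report the fraction of N-positive cells without GFP by animal and day, because existing evidence is sparse and does not establish its size.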